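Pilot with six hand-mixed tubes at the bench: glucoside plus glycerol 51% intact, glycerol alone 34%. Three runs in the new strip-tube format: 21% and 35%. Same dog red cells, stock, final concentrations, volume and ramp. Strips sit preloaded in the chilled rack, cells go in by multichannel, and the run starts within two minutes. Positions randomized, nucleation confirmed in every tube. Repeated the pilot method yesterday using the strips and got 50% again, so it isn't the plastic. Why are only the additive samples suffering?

Most likely the additive needs time with the cells at room temperature, which the pilot supplied by accident. In the new format, the cells meet it cold and start freezing within two minutes, which can turn a protective glucoside into a harmful one. If it must enter the cells or equilibrate with their membranes to protect them, it now has little chance to. Left outside, it could still add osmotic stress, which would explain why it does worse than glycerol alone. That mechanism is an inference, but your steady controls show that glycerol's contribution tolerates the change.

Next I would suspect that the glucoside comes out of solution in the chilled strips, where it is more concentrated until the cells arrive. Chill a cell-free strip for the usual time and inspect it for haze or crystals while still cold. The third possibility is incomplete mixing, since one multichannel stroke into cold, viscous solution can leave some cells in a damaging concentration of additive.

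One run in strips should separate these. Compare your current method, cold loading with ten gentle mixing strokes, and cold loading with mixing and a 10 minute cold hold. Alongside them, mix at room temperature and hold for 0, 5, 10 and 30 minutes before chilling. Use triplicates and matched glycerol controls, staggering the starts so that everything begins the ramp together at the same temperature. Check supernatant hemoglobin in an unfrozen duplicate of each to catch damage before freezing, but choose by post-thaw recovery, since too long a hold can reduce freezing survival without lysing cells beforehand.

If recovery climbs with the warm hold, it is equilibration, and the cold hold tells you whether time alone is enough. I would expect 5 to 10 minutes warm to work best, though the window may differ for dog cells and your compound. If extra strokes restore it, it is mixing. If warm mixing works with no hold and the chilled blank is cloudy, it is solubility.

For work that cannot wait, premix cells and additive in bulk at the bench, hold for as long as yesterday's repeat took (about 10 minutes if unsure), then dispense promptly by multichannel into the chilled strips. That covers all three causes and keeps your throughput. Write down yesterday's timing while someone still remembers it.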